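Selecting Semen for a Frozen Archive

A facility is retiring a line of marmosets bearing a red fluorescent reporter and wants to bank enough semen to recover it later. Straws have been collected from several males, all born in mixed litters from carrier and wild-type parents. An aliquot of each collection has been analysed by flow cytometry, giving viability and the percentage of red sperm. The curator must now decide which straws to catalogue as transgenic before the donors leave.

Genotype every donor by PCR on both sperm and blood-depleted fibroblasts before cataloguing his straws. Include known positive and negative samples in the sperm assay. For fibroblasts, establish a skin culture, freeze it, thaw it and grow it for at least five more days, then amplify the transgene and a host gene. Loss of the Y-linked gene SRY from identically treated cultures of females with male littermates verifies depletion.

Accept donors positive in both tissues, and exclude those negative in both. Resolve faint or discordant results using sperm purified away from immune cells.

An archive selected on fluorescence may prove unable to restore the line. A non-carrier with a transgenic littermate can yield a substantial fraction of fluorescent sperm without detectable transgene in his sperm DNA. Blood and untreated skin offer no independent check, because both contain sibling-derived cells acquired through shared fetal circulation. Such cells might also deposit protein on sperm, although this is unproven.

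How often sperm fluorescence misleads is unknown. Record the PCR results beside each flow result so that disagreements are visible.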